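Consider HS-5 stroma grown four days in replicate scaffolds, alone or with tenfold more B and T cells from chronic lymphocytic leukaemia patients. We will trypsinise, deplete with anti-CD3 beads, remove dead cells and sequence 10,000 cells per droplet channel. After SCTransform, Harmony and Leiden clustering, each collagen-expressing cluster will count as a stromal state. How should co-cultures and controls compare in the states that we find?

Anti-CD3 beads remove T cells but leave the leukaemic B cells, so we will load many lymphocytes alongside the co-cultured stroma and none alongside the controls. At 10,000 recovered cells per channel, roughly 8% of barcodes on a standard droplet system represent two cells. If B cells still outnumber stroma several times over, most doublets containing a stromal cell will also contain a B cell. They could make up roughly a tenth of our collagen-positive barcodes, and more if adherent pairs survive trypsinisation.

That is enough to form a cluster. Although a small lymphocyte contributes much less RNA than an HS-5 cell, transcripts such as CD79A, CD74 and immunoglobulin genes are distinctive. The cluster would pass our collagen rule, recur across replicates and resemble stroma that had acquired an immune programme. SCTransform does not remove doublets, and Harmony may either leave them separate or blend them into real clusters. Depth and cell cycle can also split clusters, but only the co-cultures can produce these mixed profiles.

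We should therefore expect an apparent extra state in co-culture even if the stroma has not changed. Before counting states, we will add CD19 depletion, flag doublets in each channel, correct for ambient RNA, and exclude barcodes carrying a full B-cell programme or patient genotypes. Stroma mixed with lymphocytes just before processing will show what the artefact looks like. Only differences that survive these steps will count as stromal responses.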